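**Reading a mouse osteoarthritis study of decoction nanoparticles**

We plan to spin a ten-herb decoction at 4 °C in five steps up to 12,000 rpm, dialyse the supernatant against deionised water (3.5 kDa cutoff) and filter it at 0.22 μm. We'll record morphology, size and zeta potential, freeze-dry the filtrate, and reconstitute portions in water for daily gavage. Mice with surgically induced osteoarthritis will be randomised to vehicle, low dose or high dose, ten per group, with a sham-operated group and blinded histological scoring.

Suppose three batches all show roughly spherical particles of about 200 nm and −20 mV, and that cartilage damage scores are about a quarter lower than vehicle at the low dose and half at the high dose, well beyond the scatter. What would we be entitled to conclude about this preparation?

You could conclude that the process reproducibly yields a preparation containing negatively charged particles of about 200 nm, and that giving this preparation orally reduces cartilage damage in this mouse model, with greater protection at the higher dose.

The design supports a causal reading. Randomisation guards against systematic differences between the groups, the vehicle group shares the surgery and daily gavage, and the sham group shows how much damage the operation induces. Blinding keeps expectations out of the histological scores. Ten mice per group is a reasonable number for reductions of a quarter and a half that lie well beyond the scatter, and the ordering by dose strengthens the case. Agreement among three batches shows that the particles' shape, size and charge are repeatable.

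The main point to weigh is what the preparation contains. Dialysis at 3.5 kDa removes most free small molecules, but dissolved polysaccharides and proteins are retained and pass through the filter alongside the particles. That would matter if you claimed that the particles themselves were the active ingredient. It does not weaken a conclusion about the preparation, because that whole fraction is what the mice received.

A fair statement would be that the nanoparticle-containing fraction of the decoction dose-dependently reduced histological cartilage damage in mice with surgically induced osteoarthritis, by about 25% at the low dose and 50% at the high dose.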